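What does a faint antibody signal really tell you? Some antisera against a protein's amino-terminal region respond poorly once the cell attaches myristate, a fatty acid that may cover their binding site. An antibody against the far end still finds the protein. A small addition can thus defeat a specific test while leaving its target whole.

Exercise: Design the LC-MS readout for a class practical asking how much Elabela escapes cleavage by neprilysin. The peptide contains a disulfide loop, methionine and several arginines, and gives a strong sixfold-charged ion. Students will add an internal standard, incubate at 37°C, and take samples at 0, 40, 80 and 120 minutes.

Solution: Selecting by mass is also a highly specific test, and it loses sight of anything that gains an atom. Oxygen would do to the parent ion's signal what myristate does to the band. Students following that ion alone would overestimate digestion, perhaps finding it where there is none.

Elabela can be nearly half oxidized by the last sample without having been cut. With no single channel equivalent to the distant antibody, the class must build the total by addition. Scan the first and last samples, and monitor each full-length form found at m/z = (M + 15.999n + 1.007z)/z, where M is average mass, z is charge and n is 0, 1 or 2. Do not substitute a no-enzyme correction, as oxidation may differ when enzyme is present. For each sample, plot the combined unmodified and oxidized area divided by the standard's area.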